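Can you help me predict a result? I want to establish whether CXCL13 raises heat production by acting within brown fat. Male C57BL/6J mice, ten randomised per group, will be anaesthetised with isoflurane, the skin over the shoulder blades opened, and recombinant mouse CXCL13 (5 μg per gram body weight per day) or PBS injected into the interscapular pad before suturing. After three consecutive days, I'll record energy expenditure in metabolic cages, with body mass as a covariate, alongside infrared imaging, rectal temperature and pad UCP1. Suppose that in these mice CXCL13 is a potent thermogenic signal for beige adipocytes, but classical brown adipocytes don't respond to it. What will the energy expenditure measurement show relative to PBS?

The classical brown adipocytes in the interscapular pad won't respond, so the outcome depends on whether the protein stays there. A 25 g mouse receives 125 µg daily, injected into a richly perfused pad weighing roughly 0.1 g. CXCL13 is only about 10 kDa, and although matrix binding will retain some, much should escape into blood and lymph. Even 1% of a dose spread through roughly 5 mL of extracellular fluid gives about 250 ng/mL, far above normal circulating levels.

Beige adipocytes, particularly in inguinal fat, should therefore receive active doses on all three days. Metabolic cages will count their heat, and the PBS group controls only for surgery and injection. Pad UCP1 should change little, although warmer blood could raise interscapular temperature. To locate the action, measure plasma CXCL13 and inguinal UCP1, and compare with the same dose given subcutaneously elsewhere.

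Expect energy expenditure to be higher than with PBS, provided you record soon after dosing. That rise would come from beige fat and would not establish an action within brown fat.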